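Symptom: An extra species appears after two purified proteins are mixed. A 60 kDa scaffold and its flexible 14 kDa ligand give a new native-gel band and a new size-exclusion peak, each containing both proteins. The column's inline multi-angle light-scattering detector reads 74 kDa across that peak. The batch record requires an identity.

**Likely cause:** A one-to-one complex has formed.

**Reasoning:** When size comes from gel position, a disordered ligand can inflate it or enter the band as separate oligomers. You would then need each purified component and candidate complex as migration standards. This value comes from light scattering, which measures mass independently of migration.

**Action:** Add the masses as usual, 60 + 14 = 74 kDa, and record one scaffold bound to one ligand. Labs see differing gel shifts, so check where this peak runs before using gels alone for later batches.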